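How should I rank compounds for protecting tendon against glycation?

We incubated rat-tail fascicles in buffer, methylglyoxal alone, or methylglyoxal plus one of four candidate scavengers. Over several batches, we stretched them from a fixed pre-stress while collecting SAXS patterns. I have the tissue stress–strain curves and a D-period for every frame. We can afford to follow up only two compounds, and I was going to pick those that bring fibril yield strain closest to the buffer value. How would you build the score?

Compare the starting period, D₀, across all six groups before you score anything. Concentrated methylglyoxal can shorten it by 1–2 nm, against a native extension to yield of around 2.4 nm. Yield strain therefore blends where a fibril starts with where it ends. A compound that leaves both periods too short could match the buffer strain and win your ranking while protecting poorly.

1. Judge each D₀ shift against the extension of your buffer controls. If all shifts are negligible, your strain score is reasonable. Otherwise, plot stress against absolute D for every fascicle. Using D − D₀ retains the offset, and borrowing the buffer D₀ can give loaded fibrils negative strains.

2. Find tissue yield with a 0.2% strain offset and read D there. Check the peaks, which broaden beyond yield and may split in glycated samples. Fit split peaks with two Gaussians to separate loaded from relaxing fibrils.

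3. For each group minus buffer, calculate Δextension = ΔD_yield − ΔD₀. Put confidence intervals on all three terms.

4. Convert tissue stress to fibril stress by dividing by the fibril area fraction, about 0.74 in rat tail, provided the matrix bears negligible load. Smooth it against D and take the maximum slope as stiffness in MPa/nm. Modulus is this slope times D₀, so it carries a little of the baseline shift.

5. Include batch as a factor in the comparisons, or a difference between preparations could decide your shortlist.

Now favour the compounds that keep D₀, D at yield and stiffness nearest to buffer, looking at whichever of these methylglyoxal alone disturbs. Show percentage strain beside them as a description of extension from the mounted state.

Matching periods do not prove matching molecular strain. Also, the evidence for the shortening is thin and comes from doses far above physiological levels, so let your methylglyoxal-only group show how large it is for you.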